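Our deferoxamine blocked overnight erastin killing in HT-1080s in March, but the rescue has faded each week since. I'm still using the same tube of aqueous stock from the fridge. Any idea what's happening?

Your deferoxamine has most likely degraded. It keeps poorly in water, and a weekly decline from one refrigerated tube fits that well. Make a fresh 50 mM stock of the mesylate salt (32.8 mg/mL in water), filter it, and freeze single-use aliquots at −20 °C, protected from light. Replace them about monthly.

To confirm, compare old and fresh stock at 100 µM against your usual erastin dose. Include vehicle, erastin alone, fresh deferoxamine alone, and erastin with 1 µM ferrostatin-1.

- If only the fresh stock rescues, discard the old tube and repeat any experiments that relied on it as it faded.
- If neither stock rescues but ferrostatin does, the cells may have become more sensitive. Thaw an early passage, match March's seeding density and serum lot, and retitrate erastin, since sparse cultures die more readily.
- If ferrostatin also fails, suspect another kind of toxicity. Check the erastin dilution, the final DMSO concentration and the health of untreated cells.

Should rescue remain weak in freshly thawed cells, pretreat for four to six hours or buy new powder, using 5 µM ciclopirox as your chelator meanwhile. Let the powder bottle reach room temperature before opening it, because condensation shortens its life too.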